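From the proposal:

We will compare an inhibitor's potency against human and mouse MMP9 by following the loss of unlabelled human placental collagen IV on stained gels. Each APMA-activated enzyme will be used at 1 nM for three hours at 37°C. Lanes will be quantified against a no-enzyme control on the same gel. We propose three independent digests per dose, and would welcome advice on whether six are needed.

Review: Staining varies between gels, but your control on each gel takes care of that.

Before counting replicates, notice that you expect two species' enzymes to digest one substrate without having shown it for each. Such preferences don't always carry across species, and repetition cannot measure inhibition of a reaction that isn't occurring.

Your mouse arm is the one at risk. Its bands might survive at every dose, which could be misread as complete protection or as dead enzyme. I only suspect this, because the limited evidence concerns dye-quenched collagen and the cause is unknown.

On that material, human DQ-collagen IV, 1 nM human MMP9 gives a usable signal, while active mouse MMP9 reportedly gives nothing detectable. Please first digest your collagen with each enzyme without inhibitor, and check both on 25 µg/ml DQ-gelatin for 30 minutes, starting at 0.25 nM human and 1 nM mouse. If the mouse enzyme cuts gelatin but spares the collagen, move both titrations to gelatin. Then choose the replicate number from the scatter in that assay.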